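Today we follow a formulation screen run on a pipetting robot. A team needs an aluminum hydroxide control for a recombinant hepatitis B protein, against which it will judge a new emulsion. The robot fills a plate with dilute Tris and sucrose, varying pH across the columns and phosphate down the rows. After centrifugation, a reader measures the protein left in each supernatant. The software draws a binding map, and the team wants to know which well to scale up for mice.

Such a map arises by subtracting free protein from total protein, so it reports binding alone. Every well here is low in salt, and alum can bind nearly everything under those conditions yet immunize poorly. Picking the peak could flatter the emulsion.

Add salt to the design. Calculate each final mixture's ionic strength as I = ½Σcz², where c is an ion's concentration and z its charge, allowing for dilution by the adjuvant. At pH 8, 10 mM Tris supplies about 5 mM, and sucrose supplies none. Remake your favorite well with 140 mM final NaCl. Recheck binding and conformational epitopes, accepting around three quarters bound, and keep mixing and holding times constant.

Then immunize with both versions at fixed aluminum, using three antigen doses spanning a hundredfold, alongside antigen alone. Let antibody responses choose the control. If you can afford only one version, take the salted one. The evidence comes from one antigen in one mouse strain, so the paired comparison is how you check your own protein.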